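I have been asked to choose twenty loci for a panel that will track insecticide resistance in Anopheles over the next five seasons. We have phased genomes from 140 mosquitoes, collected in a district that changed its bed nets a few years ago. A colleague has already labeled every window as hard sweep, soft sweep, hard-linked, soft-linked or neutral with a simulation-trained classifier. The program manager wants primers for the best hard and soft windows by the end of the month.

The alleles worth tracking are those still spreading, yet every sweep in that classifier's training set had fixed. Such a model mostly calls a partial hard sweep linked, even when it is perfectly centered. Keeping the soft calls will rescue very few. The likely reason is that one common haplotype among diverse others resembles the flank of a finished sweep. My panel could omit the very loci it exists to follow, so I will redo the scan first.

1. I will train nine classes, adding partial hard, partial soft and a linked class for each. This is the change that matters most. I will start with 2,000 simulations per class under our inferred demographic history.
2. Each region gets 11 subwindows, with the sweep in the center or, for linked classes, in a random flanking one.
3. I will draw partial sweeps' final frequencies uniformly from 0.20 to 0.99, and soft sweeps' starting frequencies up to 0.20.
4. The simulations get our missing-site masks and estimated mispolarization rate.
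5. I will compute diversity, frequency-spectrum and linkage statistics, plus summaries of iHS and SAFE. On its own, iHS localizes sweeps poorly.
6. I will normalize each statistic across subwindows, put related statistics in adjacent rows, and train a convolutional network.

This should recover most partial hard sweeps at little cost to the original classes. Results from different labs are mixed, though, so before ordering primers I need held-out confusion matrices for both models, with each sweep type and position kept separate.

I will then rank loci from all four centered sweep classes and inspect their neighbors, since some confusion about position will remain. The manager should know that we may still misclassify around half of partial soft sweeps, and that introgression or balancing selection could explain some candidates.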